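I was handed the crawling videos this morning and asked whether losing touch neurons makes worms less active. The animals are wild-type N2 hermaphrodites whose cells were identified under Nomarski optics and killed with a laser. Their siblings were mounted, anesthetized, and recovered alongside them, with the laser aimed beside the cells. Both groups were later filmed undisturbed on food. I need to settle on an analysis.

First I ask whether my controls carry anything that could already impair these neurons. With miniSOG they might, since expression alone can slow unlit worms and make both groups equally defective. Reports of that vary, so I would check any such line against transgene-free animals.

But these are plain N2 worms. No ablation protein is expressed, and the sham covers handling, so I need no extra strain. I will subtract sham speed from ablated speed, calculate a confidence interval accounting for plate and day, and read it as usual.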